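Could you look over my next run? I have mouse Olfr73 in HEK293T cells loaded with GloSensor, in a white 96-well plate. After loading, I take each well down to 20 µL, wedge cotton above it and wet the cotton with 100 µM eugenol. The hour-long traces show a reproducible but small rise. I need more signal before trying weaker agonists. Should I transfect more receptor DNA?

These traces arise when vapor dissolves, reaches the receptor and raises cAMP, which living cells report using substrate from the medium. Removing medium shortens the odorant's journey, but it also removes substrate and may stress the cells through drying. Whichever matters more, expect 20 µL to give only about a third of the peak available at 50 µL.

Before changing the DNA, repeat the run with 50 µL left in every well, controls included. Keep the cotton above the liquid, subtract the unstimulated trace, and retain that volume for your weaker agonists.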